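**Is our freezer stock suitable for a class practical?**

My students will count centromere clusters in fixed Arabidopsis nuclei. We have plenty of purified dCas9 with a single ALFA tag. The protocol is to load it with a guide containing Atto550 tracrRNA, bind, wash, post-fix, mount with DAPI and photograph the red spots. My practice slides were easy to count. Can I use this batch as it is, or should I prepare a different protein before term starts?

The usual approach is to use the singly tagged protein you have, and its flaw is that it gives a dim signal when the tag is what you detect. With an anti-ALFA minibody and a fluorescent secondary, you would want six tags at each terminus, which is about twice as bright as three at each.

Your protocol, however, contains no antibody step. All the red light comes from the Atto550 on the tracrRNA, and extra ALFA tags would put no more dye on the complex. Go ahead with your freezer stock.

1. Assemble the protein with the labelled guide at the concentrations used for your practice slides.
2. Bind, wash, post-fix and mount as before, protecting the slides from light.
3. Include a control with labelled tracrRNA but no targeting crRNA, which should show no centromeric spots.
4. Have the students count the red foci within each DAPI-stained nucleus, focusing through its full depth.

Test a thawed aliquot shortly before the class to confirm that it is still active. You do not need to reclone anything.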